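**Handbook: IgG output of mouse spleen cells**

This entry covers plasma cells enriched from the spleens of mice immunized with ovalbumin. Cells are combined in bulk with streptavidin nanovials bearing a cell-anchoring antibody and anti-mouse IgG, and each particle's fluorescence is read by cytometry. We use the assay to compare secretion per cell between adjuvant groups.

1. Wash and chill viable cells, to remove IgG already in the medium and slow further release.
2. **Add unconjugated anti-mouse IgG to about 25 µg/mL before introducing nanovials.** Ice alone leaves residual secretion, which lodges permanently on neighboring particles and gives false positives. Choose a blocker that does not recognize the anchoring antibody.
3. Combine with about 1.4 nanovials per cell, add 1 mL of cold, biotin-free medium, and hold on ice for an hour. The blocker stays in because this is when cells are crowded.
4. Rinse twice with cold buffer over a 20 µm strainer. Leftover blocker would intercept the secretion being measured.
5. Rotate in fresh medium at 37 °C for 30 minutes, then stain cold. Longer collection can saturate particles and mask group differences.
6. Validate on first use, because these settings come from limited experience with human cells. Compared with an unblocked tube, empty particles and IgM-positive cells should carry less IgG, and strong secretors should remain bright. Confirm the timing with a time course.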